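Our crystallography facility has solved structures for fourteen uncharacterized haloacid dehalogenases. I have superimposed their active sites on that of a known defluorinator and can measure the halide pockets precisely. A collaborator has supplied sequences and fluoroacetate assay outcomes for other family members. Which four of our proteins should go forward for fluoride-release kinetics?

Most people would start with the tightest, best-matching pockets. Compactness is not a validated predictor, however, and matching active sites can hide differences in specificity that arise elsewhere, notably at the C-terminus.

Use your structures to guide an alignment with your collaborator's positives and negatives, including any tails missing from the density. One-hot encode the variable columns, train a random forest on the assay outcomes, and check it on withheld sequence clusters. If it holds up, take three diverse high scorers and one lower scorer. Validation remains thin, so confirm fluoride release before starting kinetics.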